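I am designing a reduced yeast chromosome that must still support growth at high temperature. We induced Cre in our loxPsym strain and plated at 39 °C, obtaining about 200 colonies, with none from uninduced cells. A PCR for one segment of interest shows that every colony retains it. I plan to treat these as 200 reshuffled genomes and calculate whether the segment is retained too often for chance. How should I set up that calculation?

Establish your denominator first, because unrearranged colonies retain every segment automatically. Your empty control shows that growth required induction, yet over half the survivors might have escaped recombination. That estimate is weakly supported, so measure yours.

Screen random colonies with primers flanking loxPsym sites chromosome-wide, giving positive fraction p. Sequence some negatives, giving rearranged fraction q. Use 200 × [p + (1 − p)q] informative genomes, carrying its uncertainty into your test. To gain more, add a Cre-flipped LEU2 reporter, select at 39 °C without leucine, and genotype again.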